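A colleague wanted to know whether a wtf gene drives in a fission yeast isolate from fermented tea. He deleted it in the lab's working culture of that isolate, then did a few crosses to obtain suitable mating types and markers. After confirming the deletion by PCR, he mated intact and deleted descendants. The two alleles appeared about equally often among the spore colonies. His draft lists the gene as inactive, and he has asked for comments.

The conclusion is premature. An active driver also gives equal transmission when both parents carry an effective suppressor. His preparatory crosses could have created one by gene conversion between the target and a paralog, then passed it to both parents. The deletion PCR would not reveal this. Such an event has been traced only once in the laboratory, so it is a possibility to test.

He should rank the isolate's wtf proteins by similarity to the target's poison, giving priority to antidote-only genes and keeping imperfect matches. He should then amplify the target and candidates from both mated strains with unique flanking primers and sequence them end to end. Comparison with the original isolate, the other parent, and the target may reveal copied last-exon tracts or changed repeat numbers.

Any suspect should be deleted in both parents and the cross repeated alongside the original. Restored drive would confirm suppression. If transmission stays even, he should test a single integrated copy in a divergent isolate against an empty-vector control before writing "inactive."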